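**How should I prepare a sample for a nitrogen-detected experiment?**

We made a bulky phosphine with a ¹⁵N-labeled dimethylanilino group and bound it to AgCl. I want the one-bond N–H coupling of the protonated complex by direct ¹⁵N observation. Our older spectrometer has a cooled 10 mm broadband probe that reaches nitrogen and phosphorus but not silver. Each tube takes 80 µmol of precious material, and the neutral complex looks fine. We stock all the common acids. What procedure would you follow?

Pick HCl, because the anion matters more than anything else here. Triflic acid is tempting since triflate barely coordinates, but silver is labile and can precipitate as AgCl even near −70 °C. Your labeled ligand would then be a phosphonium salt. I would distrust HBF₄ too, though that is an inference, and acetic acid is unlikely to protonate it. Added chloride apparently binds the silver, making a soluble zwitterion with the Ag–P bond intact.

1. Rehearse with about 10 mg, unlabeled if possible. Support for this recipe is limited to one ligand, so check your own stability range by watching for changes over time.
2. Dissolve the complex in CD₂Cl₂ and obtain ¹H, ¹⁵N and proton-decoupled ³¹P references at −70 °C.
3. Stand the tube in a dry ice bath and mix in one equivalent of 4 M HCl in dioxane, which is 20 µL for 80 µmol. A little concentrated aqueous HCl also serves, so scrupulous drying is unnecessary.
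4. Move it into the precooled probe without letting it warm. Some starting complex may remain.
5. Find the N–H at roughly 10 ppm and the N-methyl peak about 1 ppm downfield of where it began.
6. Examine phosphorus. If the new signal is a featureless mound, go to −60 °C and then −50 °C to bring out the doublet. Stop there, as slow decomposition is likely beyond that.
7. Keep proton decoupling on when judging it. Bound silver should leave a splitting of around 500 Hz, perhaps 10 ppm upfield of the original signal, with the isotopes possibly merged. A P–H splitting is almost the same size but vanishes on decoupling, and has a partner doublet around 6 to 7 ppm in the proton spectrum.
8. Acquire proton-coupled ¹⁵N for your coupling, confirm the partner proton by HSQC if available, and recheck phosphorus afterward.

Report the value for the probable dichloroargentate, an assignment that relies on calculated NMR parameters. It will not represent the simple AgCl cation or establish that the N–H points toward silver.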